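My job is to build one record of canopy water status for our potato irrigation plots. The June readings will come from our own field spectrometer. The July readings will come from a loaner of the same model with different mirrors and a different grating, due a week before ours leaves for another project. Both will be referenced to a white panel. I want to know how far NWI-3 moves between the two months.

The optics change exactly when the month does. In wheat, configurations differing in mirrors and grating give offset NWI-3, though this is only briefly reported, so potatoes need their own check. I can't count on the panel to remove an offset. During the shared week, I'll read the same wet and dry plots simultaneously with both units and subtract. If the differences are systematic and matter beside the monthly change I'm seeking, I'll try a mean adjustment and verify it on other plots. Without agreement or a verified correction, I'll compare only within each month.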